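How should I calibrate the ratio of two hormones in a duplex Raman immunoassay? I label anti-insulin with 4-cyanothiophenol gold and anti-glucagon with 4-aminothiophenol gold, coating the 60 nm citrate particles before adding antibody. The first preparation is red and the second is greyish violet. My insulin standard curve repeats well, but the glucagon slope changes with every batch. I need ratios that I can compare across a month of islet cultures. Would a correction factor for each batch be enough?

Remake the glucagon tag before calibrating. Violet indicates aggregation, and a correction factor cannot reliably compensate for clumps that keep growing and settling. Thiols displace the citrate that charges your gold, and electron donors preserve that charge poorly, however polar they are. Shortlist reporters with strongly positive Hammett σp, then compare spectra. Here, replace amino (−0.66) with nitro (+0.78), whose 1336 cm⁻¹ band is well clear of cyano's 2225 cm⁻¹ band. After washing, confirm that the tag stays red and absorbs like identically handled uncoated gold. Then rebuild both standard curves.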